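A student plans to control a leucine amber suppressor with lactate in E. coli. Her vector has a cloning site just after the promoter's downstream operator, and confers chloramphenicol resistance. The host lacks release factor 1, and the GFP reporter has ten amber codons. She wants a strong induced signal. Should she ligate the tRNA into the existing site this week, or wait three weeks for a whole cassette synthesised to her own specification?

Ten stops would ordinarily raise fears of premature termination, but this host has no release factor 1 to compete for them.

The more important matter is that the insertion point lies some way beyond where transcription begins. Everything in between becomes an extension on the product. For an RNA that must be matured to an exact length, the design then depends on the cell accepting an unfamiliar precursor, which it may not do.

Ligation would give a tRNA preceded by the operator and a restriction scar. It is natural to suppose that RNase P will remove these like any leader. In fact the operator extension leaves this suppressor without activity, an outcome whose mechanism is unknown. The student would see near-background fluorescence in both conditions, and might waste weeks removing stops from a sound reporter.

She should choose synthesis, and use the freedom to make the transcript process itself, since ordering the same fusion would gain nothing. The operators stay where repression needs them. Next comes a hammerhead ribozyme, its 5′ arm complementary to the tRNA's first several bases, then the mature tRNA, a processable trailer and a terminator. Cleavage immediately before the first tRNA nucleotide restores function, whereas there is no evidence yet for substituting a native leader. Before ordering, she should confirm that not one spare base separates the cleavage site from the tRNA.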